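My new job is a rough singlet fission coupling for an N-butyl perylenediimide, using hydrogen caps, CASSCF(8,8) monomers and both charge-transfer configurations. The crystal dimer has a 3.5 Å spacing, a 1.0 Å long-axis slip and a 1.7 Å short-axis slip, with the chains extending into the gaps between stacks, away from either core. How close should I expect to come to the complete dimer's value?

The classic tenfold underestimate comes from neglecting charge transfer, and that's already included. I am, however, shortening molecules before asking how they interact, which can mislead when the lost atoms were touching the partner. With slips near 3 Å lengthwise and 0.4 Å sideways, chains overlie the neighbouring core and can change the coupling twofold, probably through that contact. There I'd need at least ethyl.

These butyls point away, so deleting them removes no contact with a core. This is the kind of packing where hydrogen caps give a fair approximation. I expect a capping error of less than roughly 10 meV, which suits a rough figure, and I'll run the job as specified.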